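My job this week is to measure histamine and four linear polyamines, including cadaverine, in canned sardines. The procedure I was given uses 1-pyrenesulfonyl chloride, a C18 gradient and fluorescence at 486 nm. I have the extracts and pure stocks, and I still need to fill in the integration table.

Histamine carrying both pyrene labels can emerge as three peaks spread over several minutes, equal in mass and all excimer-fluorescent, while each linear polyamine emerges once. One table entry could therefore miss much of it. Since this rests on limited evidence, I will check a histamine-only dilution series against a blank from injection to gradient end. Every peak that tracks concentration goes into one summed area, for standards and sardines. The one directly behind cadaverine needs a resolution of 1.5 or more, or it may be reported as cadaverine.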